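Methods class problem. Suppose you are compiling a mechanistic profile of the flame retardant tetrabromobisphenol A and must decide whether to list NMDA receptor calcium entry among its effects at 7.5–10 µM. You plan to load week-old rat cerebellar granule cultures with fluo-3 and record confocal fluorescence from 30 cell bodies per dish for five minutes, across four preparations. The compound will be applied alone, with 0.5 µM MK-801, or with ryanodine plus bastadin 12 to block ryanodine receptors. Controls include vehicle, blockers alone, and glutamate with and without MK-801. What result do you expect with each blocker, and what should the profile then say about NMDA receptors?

I need to separate what I would record from what I would claim. Fluo-3 in cell bodies reports net free calcium after entry, store release, buffering and extrusion, whereas the profile entry concerns flux through one channel.

As I recall, tetrabromobisphenol A releases calcium through ryanodine receptors at low micromolar concentrations. I therefore expect a clear somatic rise that ryanodine plus bastadin 12 largely suppresses. With stores dominating that signal, I expect MK-801 to remove little, perhaps nothing detectable.

Would that exclude NMDA entry? Week-old cultures might have too few receptors, or 0.5 µM MK-801 might block too slowly, but glutamate with and without the blocker tests both possibilities. Vehicle and blockers alone cover solvent effects and baseline drift.

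However, glutamate only shows that I can detect strong receptor activation. Modest entry, particularly along neurites, could be buffered, taken up by mitochondria or pumped out before it changed somatic fluorescence. Any remainder would sit on a large store signal, with the dye possibly approaching saturation. Thirty cells per dish cannot recover a signal from the wrong compartment, and my real sample size is four. Nor would complete suppression by ryanodine and bastadin settle it, because a small influx may be visible only when stores amplify it. So the very pattern I expect could occur with or without NMDA entry.

I need a measure of influx itself. Uptake of extracellular calcium-45 includes neurites, counts calcium that has since been sequestered and does not directly register store release. I would run it at 7.5 and 10 µM, with and without MK-801, in the same buffer, and list NMDA entry if the compound adds uptake that the blocker removes. On imaging alone, the risk of a false negative is substantial, so if my predictions hold, the profile should list ryanodine-sensitive release and leave NMDA involvement unresolved until that measurement is made.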